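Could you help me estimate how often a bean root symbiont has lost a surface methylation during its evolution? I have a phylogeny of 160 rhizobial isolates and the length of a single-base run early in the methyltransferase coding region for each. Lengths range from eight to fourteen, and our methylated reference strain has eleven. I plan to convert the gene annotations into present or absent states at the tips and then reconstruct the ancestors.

Your count of losses depends on the tip states, so settle those first. Annotation software will report eight and fourteen as intact genes. However, they encode proteins one residue shorter or longer than your working enzyme, and either could be inactive. Coding them as present could erase real losses or create apparent regains.

1. Subtract eleven from every length.
2. Code zero as present, provided the remaining gene matches the reference.
3. Code differences that are not multiples of three as absent, since these frameshifts come early.
4. Enter differences of plus or minus three as missing.

Run the reconstruction, then repeat it with each missing length set to present or absent, covering all four combinations. If your conclusion changes, it must wait for bench work.

Measure methylation in several unrelated isolates at both lengths, including reference and frameshifted controls. Verify the tract and the acceptor molecule in each culture, and fill in a state only when results agree. Inactivation by one extra codon is documented in just one enzyme, so both lengths may turn out to work.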